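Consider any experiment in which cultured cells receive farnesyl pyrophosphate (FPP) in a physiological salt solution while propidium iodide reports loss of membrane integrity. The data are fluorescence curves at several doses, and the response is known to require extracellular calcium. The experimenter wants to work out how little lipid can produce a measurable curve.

Fluorescence rises as cells die, and death depends on both calcium and the FPP that reaches them. As a rough balance:

Available FPP = added FPP − precipitated FPP.

Calcium therefore plays two parts. It permits killing, but it can also precipitate the lipid. Dosing into a complete salt solution lets that loss begin immediately. Keeping the stock calcium-free cannot solve this, because the two still meet in the well.

Yet calcium need not be present when the lipid arrives. It follows that exposure and triggering can be separated. Put washed cells in 0.9% NaCl with dye, measure baseline F₀, and add FPP. Allow 10 minutes, during which fluorescence should remain level. Then supply 2 mM CaCl₂ and follow F/F₀ for an hour. For P815 cells, expect a threshold near 9–12 µg/mL instead of 30–60 µg/mL in Tyrode's buffer.

This mechanism is plausible rather than established, as those solutions differ in other ingredients too. Test it by reversing the additions within one solution. To estimate potency in tissue, keep calcium present throughout.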